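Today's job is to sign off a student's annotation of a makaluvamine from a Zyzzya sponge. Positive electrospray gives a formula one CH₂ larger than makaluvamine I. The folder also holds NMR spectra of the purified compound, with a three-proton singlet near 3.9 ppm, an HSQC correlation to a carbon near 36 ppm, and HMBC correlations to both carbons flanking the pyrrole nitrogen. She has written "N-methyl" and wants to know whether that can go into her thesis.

I hesitate over N-methyl calls in this family when they rest on •CH₃ or CH₄ loss in a collision cell. Near 40 eV, even methyl-free pyrroloiminoquinones can give those losses, apparently because the core rearranges. Her evidence, however, comes from NMR of the intact compound in solution. No collisional fragmentation is involved, so I can read the data in the ordinary way.

A singlet integrating for three protons indicates a methyl with no neighbouring protons to couple to. Its carbon near 36 ppm fits attachment to nitrogen, whereas a methoxy carbon would usually lie around 55–60 ppm. The HMBC correlations to both flanking carbons place it on the pyrrole nitrogen. The extra CH₂ in the formula agrees.

I will make my routine checks of solvent referencing, integration and purity, and then approve the assignment as written. She should tabulate the shifts and cite the two HMBC correlations as the evidence for its position. She needs no further experiments and can state "N-methyl" without qualification.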